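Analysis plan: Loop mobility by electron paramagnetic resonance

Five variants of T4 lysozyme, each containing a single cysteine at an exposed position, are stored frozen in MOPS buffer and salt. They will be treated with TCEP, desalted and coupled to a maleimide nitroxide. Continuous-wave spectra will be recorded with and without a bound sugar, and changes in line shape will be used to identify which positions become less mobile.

Before coupling, each variant must run as monomer on a nonreducing gel. Disulfide dimers sometimes survive TCEP, so we will also test 10 mM DTT for 30 minutes, adjusting until dimer disappears. After thorough desalting, we will immediately apply fivefold label for two hours at room temperature and pH 7.4.

Longer reactions can label lysines, whose spectra might still respond to sugar while reporting on the wrong positions. Mobility will therefore be assigned to a residue only after tryptic mapping by tandem mass spectrometry finds label exclusively on its cysteine.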